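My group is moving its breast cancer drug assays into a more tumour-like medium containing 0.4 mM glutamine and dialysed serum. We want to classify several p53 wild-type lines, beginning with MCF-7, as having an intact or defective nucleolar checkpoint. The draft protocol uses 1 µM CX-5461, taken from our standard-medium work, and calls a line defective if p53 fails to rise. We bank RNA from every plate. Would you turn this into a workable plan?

Change the scoring rule so that no line can be called defective until the drug has demonstrably lowered its pre-rRNA in the new medium. Glutamine deprivation can prevent 1 µM CX-5461 from doing even that. The cells continue to produce uL5 and uL18, yet p53 stays low, and your draft would mislabel a functioning checkpoint. Suppression of p53 can occur at 0.4 mM glutamine too.

Begin by finding a dose for each line. Hold cells for about 16 hours in your new medium and in the same medium brought to 4 mM glutamine. Expose both to vehicle, 1, 3, 6 and 10 µM for 8 hours, with an MDM2 inhibitor alongside to confirm that p53 is inducible. About 10 µM can restore both responses in deprived colorectal cultures, but breast lines and dialysed serum need their own titration.

Next, put the banked RNA to use. Assay the 5′ external transcribed spacer by RT-qPCR and pair it with p53, referring each to vehicle for that line and medium. Sort the outcomes as follows.

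- If pre-rRNA falls and p53 rises, call the line provisionally intact and record the lowest dose that does both.
- If neither changes, leave it unclassified, because the dose was probably ineffective.
- If pre-rRNA alone changes, investigate a downstream defect.

Then verify inhibition with a nascent RNA label, as slower turnover can hide reduced synthesis. Where turnover is in doubt, follow pre-rRNA for an hour after adding 20 µM actinomycin D. The slope of ln(abundance) against time is −k, and the half-life is ln(2)/k.

Before finalising an intact call, account for topoisomerase II, through which CX-5461 can also induce p53. Assess γH2AX, require that depleting uL5/uL18 removes the induction, and seek agreement with BMH-21 at a dose determined separately.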